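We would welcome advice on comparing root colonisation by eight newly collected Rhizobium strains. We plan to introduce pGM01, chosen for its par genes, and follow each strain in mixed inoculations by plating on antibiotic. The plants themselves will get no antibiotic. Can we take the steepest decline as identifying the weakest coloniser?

Check that each strain keeps its tag first. Despite par, some wild strains lose pGM01, and if that happens on roots, your plates will exaggerate their decline. Culture each separately for about 20 generations without selection, spread on plain agar, and test 100 colonies for resistance. For strains that decline, also test colonies recovered without antibiotic from single-strain plants. Accept the selective counts wherever virtually every colony is resistant. For the remainder, read them as lower bounds, and try a chromosomal marker, validated against the unmarked parent, before naming your weakest coloniser.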